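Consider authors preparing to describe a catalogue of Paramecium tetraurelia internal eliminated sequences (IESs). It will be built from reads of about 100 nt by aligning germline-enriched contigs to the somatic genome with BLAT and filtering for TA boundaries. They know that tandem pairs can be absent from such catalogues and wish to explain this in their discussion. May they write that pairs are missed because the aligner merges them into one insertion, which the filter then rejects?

They may offer that as a possibility, but stating it as the cause requires evidence from their pipeline. What they can assert is that the procedure misses roughly 5% of IESs, and that the omissions include pairs separated by one or a few retained nucleotides, sometimes in exons. Nested and alternative-boundary forms also escape, so the 5% must not be presented as a count of pairs.

The final catalogue cannot reveal the cause. A pair rejected at the filter leaves the same blank as one hidden by repeat masking, or one whose contig broke or assembled without its IESs from mixed germline and somatic DNA.

To distinguish these routes, first locate omissions without using the assembly. Map the germline-enriched reads onto the somatic genome and count alignment ends at each position. At around 165-fold coverage, suitable criteria are more than 15 ends, depth below 300-fold and a location over 500 bp from either scaffold end. Do not select on TA, whose presence at about 99% of the sites then provides independent reassurance. Remove the sites already catalogued.

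Next, examine a few dozen of the remainder in the contigs, the masked sequence, the alignments and the filter output. Process known or simulated pairs in parallel, with matched single IESs for comparison, and note the stage at which each disappears.

Where merging and rejection are seen, the first repair to attempt is to resolve the insertion into two deletions flanking a retained spacer. Both must have TA boundaries, each should meet a working minimum of 26 bp, and their removal must reproduce the somatic sequence base for base. The repair earns adoption when it retrieves the test pairs, preserves the single controls and has a sample of real cases verified by spanning reads or sequenced PCR products from independent DNA. Where contigs lack the site, local reassembly is the first attempt.

The authors should therefore report the loss as fact, and name a cause only for the cases they have traced.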